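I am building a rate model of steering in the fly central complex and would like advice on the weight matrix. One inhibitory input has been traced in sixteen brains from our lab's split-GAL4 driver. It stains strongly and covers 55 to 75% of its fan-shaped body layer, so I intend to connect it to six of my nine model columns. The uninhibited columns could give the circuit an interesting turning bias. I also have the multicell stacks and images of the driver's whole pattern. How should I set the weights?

Your turning bias would rest on three columns lacking input, so establish that gap first. A split-GAL4 line can apparently truncate its own labeled neurons. Sixteen brains with that driver would share the defect, as would your images of the whole pattern. Strong staining argues against overlooked branches but says nothing about whether development was normal.

1. For each cell, calculate coverage as arbor width divided by layer width, and place both ends against the neuropil stain. Ends that shift without regard to anatomical borders are a warning. Consistent ends would still need confirmation.
2. Search the multicell stacks for types whose shapes are already known. Measure them the same way and compare them with examples from other lines. If several are short only in yours, the line is implicated.
3. Put most of your effort into finding this input independently. Use another driver, ideally with neither hemidriver in common, and keep the reporter and protocol unchanged. An electron microscopy reconstruction from a different genotype will also do. Match the soma, tract and arbors outside the layer, leaving coverage out of the identification.
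4. Set the weights from that result. If the partial arbor recurs, connect the columns it occupies. If the cell spans the layer, connect all nine, since using six would omit a third of its territory.
5. If you cannot get confirmation, run both the six-column and nine-column matrices. Report any bias that appears only with six as conditional on unconfirmed anatomy.
6. State that the tracings represent sixteen brains and one line. Until confirmed, call the form putative and its coverage a possible underestimate, and do not make it a new type on width alone.

Your cell may really be partial. The evidence for truncation is limited and qualitative, driver toxicity is only a suspected cause, and there is no known typical loss that you could apply as a correction.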